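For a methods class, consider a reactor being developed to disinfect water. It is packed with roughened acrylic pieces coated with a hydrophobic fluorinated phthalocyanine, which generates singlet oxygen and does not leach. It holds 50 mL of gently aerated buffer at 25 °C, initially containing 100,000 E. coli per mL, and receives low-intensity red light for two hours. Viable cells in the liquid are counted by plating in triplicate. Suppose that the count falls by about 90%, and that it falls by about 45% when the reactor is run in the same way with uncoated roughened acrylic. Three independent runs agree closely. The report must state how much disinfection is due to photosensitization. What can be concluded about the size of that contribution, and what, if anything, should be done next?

It is tempting to subtract and credit photosensitization with 90 − 45 = 45 percentage points. If the losses act independently, we should instead compare survival: 0.10/0.55 is about 0.18, meaning an 82% further reduction. But both calculations assume that the coated packing has the same background loss as the uncoated packing.

So what removes 45% without a sensitizer? Two hours in buffer at 25 °C should do little to E. coli, and neither should gentle aeration or weak red light. Attachment to the rough acrylic is the likeliest explanation. We count only cells in the liquid, so a living cell stuck to the packing looks just like a dead one.

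Would the coating leave that attachment unchanged? We have no grounds to assume so. A hydrophobic fluorinated layer changes wetting and surface chemistry, and could capture more cells or fewer. It might even account for most of the extra loss. Singlet oxygen also travels only a fraction of a micrometre in water, so capture and killing may be linked, which undermines our assumption of independence.

We can dismiss toxicity from dissolved dye because it does not leach, although toxicity on contact remains possible. Close agreement among three runs makes chance an unlikely explanation, but a difference in attachment would reproduce just as well.

For now, we should report about 90% removal of culturable cells from the liquid with coated packing and 45% with uncoated packing, with the photosensitized contribution undetermined. Next we should run the coated reactor in darkness alongside an illuminated one, otherwise identically and three times. The ratio of their surviving counts will give the light-dependent reduction on the same surface. In both, we should also release and plate attached cells using a gentle detergent wash checked for recovery, so that we can distinguish killing from retention.

We can expect some real photokilling, but its size is open, and we can be confident that the present data cannot establish it.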